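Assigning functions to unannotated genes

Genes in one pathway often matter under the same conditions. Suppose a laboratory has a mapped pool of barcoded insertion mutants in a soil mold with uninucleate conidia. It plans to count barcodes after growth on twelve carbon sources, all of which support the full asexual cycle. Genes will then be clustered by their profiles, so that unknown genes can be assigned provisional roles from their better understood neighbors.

A mold's barcodes reside in nuclei, and growing hyphae do not separate into cells that remix. Chance differences among germlings may therefore dominate the biomass in a flask, whereas sporulation returns nuclei to separate, mixable units. Although this explanation is unproven, a sensible planning figure for replicate correlation is 0.1 with liquid mycelium and 0.6 with new conidia from agar. Clustering will produce groups even from noise, so the profiles should come from plates.

1. Revive the pool on rich agar with amino acids, nucleobases and vitamins, and collect fresh conidia.
2. Reserve a starting reference. Spread the remainder on replicate minimal plates with 1% test sugar, alongside 1% glucose controls.
3. Let new conidia mature, which takes about 84 hours at 28 °C in Trichoderma atroviride. Harvest and mix each replicate's spores, extract DNA and count barcodes.
4. Retain insertions in the central 90% of coding regions, requiring three reads per barcode and twenty per gene, summed over the compared samples.
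5. Calculate log2(final relative abundance / reference relative abundance) for each barcode, and average by gene.
6. Call a specific defect when fitness is below −1.5 and fitness divided by its standard error is below −3, against both the starting reference and glucose. Otherwise, general sporulation genes could cluster as a false metabolic pathway.
7. Cluster the passing genes, favoring those with several insertions, and confirm key assignments with individual mutants.

A sparse library may yield scores for only about a quarter of genes. The evidence for plates is confined to one species and does not separate growth format from timing or reference preparation. Pilot one sugar, examining replicate correlation as well as known pathway mutants, which can drop out even when most scores are noise. The assay is unsuitable when sporulation is blocked or submerged growth is the subject, and multinucleate spores require homokaryon purification first.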